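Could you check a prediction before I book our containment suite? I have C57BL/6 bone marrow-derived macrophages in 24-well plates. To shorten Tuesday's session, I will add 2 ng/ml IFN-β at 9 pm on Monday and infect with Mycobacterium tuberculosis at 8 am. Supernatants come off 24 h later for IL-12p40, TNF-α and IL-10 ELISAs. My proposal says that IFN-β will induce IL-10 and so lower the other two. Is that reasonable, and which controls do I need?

Your cells get IFN-β 11 h before infection, so predict higher IL-12p40 and a smaller rise in TNF-α. Suppression is expected with leads of 0–2 h, whereas leads of 8–12 h enhance both. IL-10 rises either way, so it cannot tell you the direction.

Keep your 8 am infection, but dose separate wells 11, 8, 4, 2 and 0 h beforehand. Give each lead its own infected vehicle controls, handle any washout consistently, and harvest everything together. For each cytokine and lead, divide the treated concentration by the control concentration.

The most useful addition to your plan is the 0 h group, which should lose roughly two thirds of its p40. Claim a reversal only if that ratio is below one and the overnight ratio is above one in the same experiment. Evidence for the enhancement is thin, so repeat with independent marrow preparations.

If you add type I IFN receptor knockouts, predict them separately. Without added IFN-γ, they make less p40, TNF-α and IL-10. Finally, write "p40" in your proposal, since bioactive IL-12p70 may remain barely detectable.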